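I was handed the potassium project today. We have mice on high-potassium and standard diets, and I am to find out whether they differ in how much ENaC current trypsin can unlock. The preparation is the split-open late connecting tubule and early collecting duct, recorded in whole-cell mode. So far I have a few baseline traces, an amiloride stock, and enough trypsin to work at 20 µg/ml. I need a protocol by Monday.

My usual move would be to wait for a plateau and divide by baseline, but this response tends to top out within 3–5 minutes and then sag. I would be reading the downslope. Worse, these cells gain current without enzyme, and if diet changes that gain, I could mistake it for a difference in cleavage.

So I need a fixed reading time and mock-exchanged cells on both diets. I will cycle 4 µM amiloride every two minutes, check that it clears, and take unblocked minus blocked current as ΔI. Trypsin-free baths get 2 µg/ml soybean trypsin inhibitor. After two baseline cycles, trypsin enters both solutions at zero, and I keep going past five minutes.

For each cell I will calculate ΔI(+3)/ΔI(−1). Then I will subtract the appropriate diet's average mock value from each treated value. I also want the picoamperes reported, since tiny baselines will scatter my ratios.

Only one lab's experience supports three minutes. I will overlay treated and mock pilot traces first and, if necessary, move the reading for everyone.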